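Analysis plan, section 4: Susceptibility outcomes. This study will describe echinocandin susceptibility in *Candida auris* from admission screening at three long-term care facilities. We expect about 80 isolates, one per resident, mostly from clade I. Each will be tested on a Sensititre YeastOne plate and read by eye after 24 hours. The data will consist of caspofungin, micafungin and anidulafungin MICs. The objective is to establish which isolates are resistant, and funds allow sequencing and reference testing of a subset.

Any caspofungin row that is wholly pink will be read by growth, with color disregarded. Using a magnifying mirror, readers will record the lowest concentration giving about 50% less growth than the drug-free control, assigning an off-scale value only when none does. This is necessary because the dye tracks metabolic activity, which can persist in inhibited wild-type cells and make them indistinguishable by color from mutants.

Other caspofungin rows will be read at the first purple or blue well, ignoring any return to pink above it. The endpoint used will be logged.

Micafungin and anidulafungin will always be read by color. A value above 0.25 mg/L for either will trigger *FKS1* sequencing, since the tentative CDC breakpoint of 4 mg/L can miss a substantial share of mutants. Caspofungin alone will never classify an isolate.

These rules rest on limited evidence, and growth reading is subjective and off-label. Two blinded readers will therefore first record both endpoints on sequenced mutants and wild types, including all-pink examples. We will assess false resistance and false susceptibility against genotype and reference microdilution from the same suspension.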